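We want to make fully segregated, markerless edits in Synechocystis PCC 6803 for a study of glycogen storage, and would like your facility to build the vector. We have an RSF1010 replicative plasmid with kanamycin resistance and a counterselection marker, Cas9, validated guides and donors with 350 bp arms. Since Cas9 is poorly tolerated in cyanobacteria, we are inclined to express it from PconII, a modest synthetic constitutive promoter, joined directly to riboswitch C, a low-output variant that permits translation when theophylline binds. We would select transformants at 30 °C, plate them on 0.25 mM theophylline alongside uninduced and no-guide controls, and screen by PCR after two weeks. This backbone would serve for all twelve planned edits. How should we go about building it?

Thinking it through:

Cas9 toxicity is a reasonable worry, but your design already restrains it twice. A modest promoter makes little message, and a low-output riboswitch translates little of that, so I expect you to recover transformants. Theophylline at 0.25 mM should be tolerated, and 350 bp arms are workable for modest edits in an organism that recombines this readily. I would leave those alone.

The harder question is whether the induced state is high enough. Theophylline riboswitches were largely characterized with strong promoters and sensitive reporters, where a large fold induction looks impressive even if absolute output is small. Here the reductions multiply. For illustration, a fifth of the transcription and a fifth of the translation leave four percent of the protein, before allowing for a submaximal inducer dose. Joining the promoter directly to the switch could lower output further, since the surrounding leader affects RNA folding and stability.

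That matters because Synechocystis carries many chromosome copies, often ten or more. A cut copy can be repaired from an intact sister, restoring the target, so full segregation requires cutting to outpace that repair until every copy is edited. With too little Cas9, you would get healthy colonies on theophylline that remain wild type or mixed. Your controls would reveal this, but only after weeks, and with no alternative ready. I think underexpression is more likely than toxicity here, although I cannot predict the best expression level.

I would therefore have us build a small panel before committing to a backbone. It would contain your design alongside the stronger Ptrc promoter driving riboswitch C and two higher-output variants, such as B and E*, each retaining its characterized leader. Test all four with one validated guide and donor, using your planned controls. Then take forward the version that transforms well without inducer, shows clear guide-dependent killing with it, and yields survivors with no detectable wild-type allele. My bet is that one of the Ptrc versions will carry your twelve edits.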